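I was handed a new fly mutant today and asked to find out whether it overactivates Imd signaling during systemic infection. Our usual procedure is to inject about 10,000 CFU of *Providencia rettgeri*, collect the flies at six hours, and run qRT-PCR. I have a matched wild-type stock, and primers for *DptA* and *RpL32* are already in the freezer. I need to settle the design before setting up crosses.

My readout has to be able to rise above an already strong response. Under these conditions, Diptericin can stay at wild-type levels even with an inhibitor gone, perhaps because it has reached a ceiling. I could get a complete false negative. I'll order *Attacin D* primers and make that my main measurement, since it depends only on Imd here and can go higher.

Would *Defensin* help? It is Imd-specific with *Listeria*, but with *P. rettgeri* it also takes Toll input, which can hide a repressor acting only on Relish-driven transcription. That makes it a useful hint. If both transcripts rise, I'll suspect general pathway restraint, and if only *AttD* rises, I'll suspect selectivity.

I need infected and unchallenged flies of each genotype. I'll normalize to *RpL32* and calculate 2^(−ΔΔCt), with infected wild type set to one.

Other labs have had mixed results, so I'll run a *pirk* mutant alongside. If its *AttD* isn't elevated, I'll weaken the challenge or switch transcripts before trusting a negative. Any positive will need a rescue.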